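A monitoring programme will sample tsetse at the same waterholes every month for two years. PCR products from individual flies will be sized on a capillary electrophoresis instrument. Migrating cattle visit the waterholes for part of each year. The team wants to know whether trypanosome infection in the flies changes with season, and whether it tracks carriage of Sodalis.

A capillary peak, like a gel band, shows that parasite DNA was present. That DNA came either from an infection or from recently swallowed blood.

Suppose a fly feeds every f days and a small fraction q of meals contains trypanosomes. Such meals arrive at a rate of q/f per day. If each remains detectable for w days, the fraction of flies positive through residue alone is approximately q × w / f.

The team controls w by choosing the tissue. It is reportedly up to eight days for abdomens and one day for heads. Take f as four days, and imagine that arriving cattle raise q from 1% to 6%. Residue in whole flies could climb from about 2% to 12% without one additional infection. In heads it would go from 0.25% to 1.5%.

Leaving out the abdomen only works if the targets remain detectable, and they do. The head and proboscis contain foregut and salivary ducts and yield Sodalis, T. vivax, T. congolense and T. brucei, the last well above its usual dissection rate. The procedure follows from this.

1. Preserve flies immediately in 95% ethanol and score wing fray for age.
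2. Separate head and proboscis from the body with a fresh blade, saving the body.
3. Crush the head after freezing in liquid nitrogen, and recover column-purified DNA in about 60 µL.
4. Amplify ITS1 and the Sodalis chromosomal haemolysin gene, then size the products.
5. Verify negatives by tsetse PCR, representative peaks by sequencing, and apparent Sodalis absence by qPCR.
6. Fit separate logistic models for each trypanosome, with season, Sodalis, sex, age and a joint waterhole-and-fly-species factor. Reserve interactions for abundant positives.

The values of w are provisional, and a more sensitive readout may lengthen them. Running some paired abdomens shows the tissue difference on this instrument, though it cannot distinguish residue from immature infection. The resulting seasonal curve is a proxy that omits midgut-only infections, includes some very recent meals and does not establish transmissibility.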